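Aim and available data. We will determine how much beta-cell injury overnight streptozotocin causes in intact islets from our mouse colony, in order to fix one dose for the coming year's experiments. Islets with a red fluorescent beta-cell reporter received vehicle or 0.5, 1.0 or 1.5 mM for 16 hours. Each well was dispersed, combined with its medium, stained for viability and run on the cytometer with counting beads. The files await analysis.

We will not simply pick the dose that kills most beta cells. Despite uptake through GLUT2, selectivity is narrow: we expect it near 1 mM, but expect nearly every cell type to die at 1.5 mM. Because that expectation has limited support, our counts will decide.

Living beta and living non-beta cells will each be expressed as a percentage of all cells, dead included, and divided by the matching vehicle percentage. Beads will check comparable recovery. A dose qualifies only if the beta ratio falls while the non-beta ratio stays near one.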